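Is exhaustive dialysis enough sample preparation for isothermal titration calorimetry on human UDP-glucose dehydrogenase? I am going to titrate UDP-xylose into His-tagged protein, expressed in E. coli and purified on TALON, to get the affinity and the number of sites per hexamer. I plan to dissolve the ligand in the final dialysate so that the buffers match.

No, because roughly three quarters of your subunits will already contain UDP-4-keto-xylose, an inhibitor acquired in E. coli that dialysis does not remove. It also causes this enzyme's apparent built-in lag. Your titration would be probing largely occupied protein, making the fitted affinity and site count misleading.

Empty the sites while the protein is on TALON. Before elution, pass 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, with glycerol omitted, over the resin until the nucleotide signal at 260 nm returns to baseline. Then elute, dialyze as planned and titrate that material.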